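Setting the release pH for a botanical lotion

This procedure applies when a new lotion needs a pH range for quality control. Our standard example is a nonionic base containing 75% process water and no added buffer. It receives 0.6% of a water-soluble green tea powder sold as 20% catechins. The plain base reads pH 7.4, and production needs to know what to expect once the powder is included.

The telling figure is 20% catechins, which leaves four fifths of the powder unexplained. Catechins have pKa values near 8 and would suggest a lotion at pH 6 to 7. However, they store best near or below pH 4, so the supplier may have blended in acid. An unbuffered base could end up two or more units below that estimate.

1. Read the specification for acids, carriers and solution pH, because the other ingredients may control the acidity.
2. Divide the dose by the water fraction, because the powder dissolves in that phase. Here, 0.6%/0.75 gives about 8 g/L.
3. Plan provisionally for a pH a little above 4. This expectation comes from a single food product, and added acid is an unconfirmed explanation. Other brands, purified catechins or buffered bases may shift much less.
4. Dissolve 0.80 g of the actual lot in 100 mL of process water and measure it before setting limits. This is the essential step, since it captures undeclared components too.
5. Prepare the same concentration in distilled water. If it starts below pH 4.5, titrate to 4.5 with standard sodium hydroxide. When the base needed exceeds the process water's alkalinity, both in milliequivalents per litre, expect a pH below 4.5. Otherwise, expect a higher value. This lets you allow for changes in the water supply.
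6. Check the finished lotion beside an extract-free batch, because other ingredients may move the pH. Read water-continuous lotions directly. For fat-continuous products, heat at 80 °C until they separate, draw off the water and cool it to room temperature first.
7. Include a control acidified to the same pH in any antioxidant comparison, because acidity itself affects metal solubility and catechin stability.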